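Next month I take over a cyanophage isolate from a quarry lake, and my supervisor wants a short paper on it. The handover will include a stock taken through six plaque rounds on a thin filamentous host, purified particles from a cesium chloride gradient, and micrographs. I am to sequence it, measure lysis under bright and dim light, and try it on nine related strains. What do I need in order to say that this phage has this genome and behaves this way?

Above all, I need to assemble all the clean reads de novo and count the complete phage genomes. Six plaque rounds sound convincing, but repeated picking, a gradient and a single particle shape can leave two dissimilar genomes undetected. Even one plaque can yield both. Just one cyanophage stock is known to behave this way, so I can't estimate the chance for mine.

The DNA has to represent what goes into my light and host experiments. I'll extract it from purified, nuclease-treated particles of that stock and note which band they came from, since the result covers only that band.

After assembly, I'll go through every viral contig, asking whether it is a complete genome with its own terminase and structural genes. Then I'll align the reads back. A rare member might leave nothing but unmapped reads, while near relatives might assemble as one sequence with consistently mixed bases.

If there are several genomes, I'll design primers that distinguish their large terminase genes. I'll test lysates from separate plaques, plus host that I haven't infected. A signal in that host would point toward a prophage or a contaminated culture. Lysogeny genes wouldn't settle why the genomes travel together, because similar life cycles are only a possible explanation.

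A plaque with a single marker would be worth regrowing and sequencing again. I won't promise my supervisor that it will work, or that a seventh round will separate anything.

I also can't take a narrow host range as reassurance, and lysis under either light level wouldn't show which member was acting. For now, my notebook will say "the stock."

If one genome explains the viral reads with no consistently mixed bases, I'll skip the mixture tests and describe one phage within my detection limit. If several stay together, the paper will report co-occurring genomes and the behavior of their stock.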